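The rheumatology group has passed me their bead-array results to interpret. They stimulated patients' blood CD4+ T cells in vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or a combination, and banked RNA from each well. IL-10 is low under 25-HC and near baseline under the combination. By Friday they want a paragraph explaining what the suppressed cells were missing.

Numbers like these arise when cholesterol fills a shortage, but also when it cancels 25-HC's repression of SREBP-2 targets. I therefore need to see those genes in the combination wells. I'll request LDLR, HMGCS1, FDFT1 and DHCR7 qPCR across the four conditions, normalising 2^−(target Ct − reference Ct) to each patient's vehicle. Continued repression would suggest bypass. Recovery would leave supply, renewed synthesis and neutralised 25-HC indistinguishable. In that case I'll write only that cholesterol counteracted 25-HC and IL-10 followed pathway expression, keeping intermediates as candidates.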